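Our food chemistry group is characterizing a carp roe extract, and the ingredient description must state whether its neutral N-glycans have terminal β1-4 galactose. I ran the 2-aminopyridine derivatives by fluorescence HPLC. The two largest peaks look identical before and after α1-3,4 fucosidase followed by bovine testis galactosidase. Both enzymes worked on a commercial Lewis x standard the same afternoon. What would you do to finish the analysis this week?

I would hold off on declaring it absent. In zebrafish eggs, the Lewis x galactose can bear another galactose in β1-4 linkage, and that addition defeats both enzymes you used. I cannot say whether your roe has it, but your standard lacks this feature and cannot test for the problem.

Begin with accurate masses for both peaks. Subtract three core mannoses and one galactose per antenna from the hexose count, remembering that free egg glycans often have only one core GlcNAc. Leftover hexoses could be caps or mannose. Then collect MS/MS spectra, where an antenna piece containing two hexoses, one HexNAc and one fucose points toward capping.

To prove the linkage, obtain a Galβ1-4Gal reference and find a β1-4-specific galactosidase that cuts it. Apply that enzyme before the fucosidase, then digest with galactosidase once more, checking each mass against an inactive-enzyme aliquot. Methylation analysis with NMR is the alternative.

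If the week ends without evidence that establishes or excludes the residue, the description should read "resistant, unresolved."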